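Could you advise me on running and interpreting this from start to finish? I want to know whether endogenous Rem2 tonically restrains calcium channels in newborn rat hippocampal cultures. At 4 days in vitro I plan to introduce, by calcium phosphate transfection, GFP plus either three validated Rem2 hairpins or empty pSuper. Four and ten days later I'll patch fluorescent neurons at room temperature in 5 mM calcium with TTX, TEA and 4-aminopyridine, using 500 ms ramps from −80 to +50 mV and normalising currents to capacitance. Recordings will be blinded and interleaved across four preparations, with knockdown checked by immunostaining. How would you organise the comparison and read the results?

If endogenous Rem2 tonically restrains calcium channels, removing it should increase inward current density. The informative comparison is therefore hairpin against empty vector at the same age, 8 or 14 days in vitro, because currents grow as neurons mature.

Calcium phosphate treatment or plasmid expression could itself alter these currents. However, both groups receive the same precipitate, GFP and vector backbone, so that shift is shared. To conceal a knockdown effect, it would have to nearly abolish the currents or disable their regulation, which is unlikely in healthy neurons four to ten days later. Matching total DNA is sufficient.

Hairpins can also have effects that empty vector lacks, including changes in dendritic growth. This matters if capacitance shifts by about as much as current density, so raw current and capacitance should be reported alongside their ratio. A positive result would merit rescue with hairpin-resistant Rem2. Larger arbors also make voltage clamp harder at 14 days, but series resistance compensation and rejection of abrupt, escaping currents should keep that error manageable.

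The experiment can proceed as planned. Record at a fixed interval after break-in to limit rundown, subtract leak, and compare peak density and the voltage of the peak within each preparation at each age. Confirm Rem2 loss in GFP-positive neurons at both times. A consistently larger current, reversed by rescue, supports tonic restraint, and an increase only at ten days could reflect slow depletion or a developmental effect. Overlapping curves with good knockdown argue against substantial restraint of total calcium current under these conditions, within the confidence interval, although ramps may miss changes in small or rapidly inactivating components. A smaller current would not support the hypothesis.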